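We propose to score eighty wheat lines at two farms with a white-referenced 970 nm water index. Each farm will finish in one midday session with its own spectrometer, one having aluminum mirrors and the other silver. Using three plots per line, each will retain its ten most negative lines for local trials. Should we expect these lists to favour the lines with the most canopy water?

Two measuring setups raise the possibility of a bias that replicates within either cannot reveal. In retinal imaging, for instance, two ways of grouping photons give different fluorescence lifetimes although both fit well. Different spectrometer optics can similarly offset this water index despite white referencing, which is why comparing absolute values requires simultaneous readings and correction to one scale.

To mislead, however, the offset must fall between the values compared. Here every line competes only against others read on the same instrument in the same session. Shifting all eighty values together leaves their order intact. I would expect the lists to favour the wetter canopies, within ordinary plot error. Average the replicates, rank within each farm and select as proposed.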